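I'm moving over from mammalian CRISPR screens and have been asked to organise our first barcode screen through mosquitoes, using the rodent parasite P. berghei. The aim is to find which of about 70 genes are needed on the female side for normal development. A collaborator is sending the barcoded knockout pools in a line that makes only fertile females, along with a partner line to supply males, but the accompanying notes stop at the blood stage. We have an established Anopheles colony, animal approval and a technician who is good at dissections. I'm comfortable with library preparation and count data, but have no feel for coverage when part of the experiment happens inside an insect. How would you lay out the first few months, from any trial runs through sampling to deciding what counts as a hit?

Spend the first six weeks on pilots, because coverage is set by oocyst numbers, with each oocyst representing one fertilisation. Ask which female line is coming, and prefer hap2-null to map2-null, which may impair sporozoite development despite normal blood growth. Feed each parent alone, which should give essentially no oocysts, and follow the cross through to salivary glands alongside wild type. Then pilot a small pool containing neutral and known female-defective controls, such as nek4. If each mutant carries one background and one target barcode, the background should stay near 50% of reads. If it falls or turns erratic in mosquitoes, change donors.

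In months two and three, screen three pools of about 30, including controls, each with four independent mouse and cage replicates. Minimise mouse passages. Start with a 1:1 parental mix, check exflagellation, feed three to four days after infection and keep mosquitoes at 19 to 21°C. At 20 oocysts per midgut, about 50 mosquitoes per replicate will reveal strong defects. Use more for light infections or uneven pools, and aim for 100 oocysts per mutant for subtler effects.

Sample blood at feeding, midguts on days 10 to 12 and glands around day 21. Overnight ookinete cultures help place early defects. Freeze half of each homogenate as insurance.

Compare each stage with the fed blood and the preceding stage, excluding background reads and normalising to neutral controls. I'd call hits at fourfold depletion and 5% FDR, adjusting for the pilot's scatter and excluding barcodes below about 1% in blood. The male supplies an intact allele, so genes expressed after fertilisation can be masked. Use month four to confirm hits individually, with reciprocal crosses to establish female specificity.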